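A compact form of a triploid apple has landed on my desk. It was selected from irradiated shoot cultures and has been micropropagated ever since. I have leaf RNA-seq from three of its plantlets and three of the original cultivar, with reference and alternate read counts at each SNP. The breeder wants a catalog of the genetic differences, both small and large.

I need two lists. For point markers, I will require agreement among all three plantlets and absence from related cultivars, then validate in independent plants.

That rule could erase the line's predominant deletion, because plantlets may inherit different cell lineages and I may have sampled an intact one. Pooling also fails: equal deleted and intact samples give an allele fraction near 1/6, which looks heterozygous.

For large events, I will take sites heterozygous in every parental replicate, with depth above 10 and more than five reads per allele, and plot each plantlet separately. Runs of loss across neighboring genes are my evidence, and comparisons between parental samples give the background. With SNP-cluster filtering undone, surviving heterozygous sites should approach 1/2. I will allow partial loss, expecting roughly (1−f)/(3−f) for an allele unique to a copy deleted in a proportion f of cells.

Regions seen only once stay in. I will sequence two genomic sites per region in dozens of plantlets and several organs, alongside the parent, and confirm copy number by digital PCR. Unexpressed and homozygous regions will remain invisible.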